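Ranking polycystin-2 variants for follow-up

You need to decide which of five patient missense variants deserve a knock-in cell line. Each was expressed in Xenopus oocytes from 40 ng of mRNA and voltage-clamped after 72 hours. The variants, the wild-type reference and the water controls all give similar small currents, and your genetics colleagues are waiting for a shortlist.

Repeat with 90 ng per oocyte and a seven-day incubation. No variant can be called defective until wild type exceeds background, and wild type can remain undetectable through days 3–5 even at this dose.

1. Inject spares and water controls. Day 7 is one laboratory's working choice, so check 30–120 ng on days 5 and 7 in your first batch.
2. Record in buffered 100 mM NaCl, omitting calcium. Step from a −50 mV holding potential to voltages between −100 and +100 mV for 400 ms.
3. Verify that dominant-negative D643K, co-injected 1:1, suppresses the reference current and has no effect alone. Aging cells can develop leak.
4. Rank variants by (variant − water)/(wild type − water), using currents matched for voltage, batch and age.
5. Stain an extracellular tag without permeabilization to see whether weak variants reach the surface.

Avoid rebuilding the panel on F604P for a quicker signal. That mutant can respond to polycystin-1 in the opposite direction from wild type, so a ranking made on it may not carry over.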